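Intracellular staining is supposed to identify the cells that manufacture a secreted factor. From my reading, though, the antibody also sees factor that has landed on their outsides. Cells that only gather it look like sources, and an isotype control cannot expose this because the binding is real.

I've also read about reporter delivery to epithelial sheets. Rare positives can be loose cells sitting on top, which cytometry counts with the sheet, making delivery look better than it is. Neither measurement can tell "on" from "in".

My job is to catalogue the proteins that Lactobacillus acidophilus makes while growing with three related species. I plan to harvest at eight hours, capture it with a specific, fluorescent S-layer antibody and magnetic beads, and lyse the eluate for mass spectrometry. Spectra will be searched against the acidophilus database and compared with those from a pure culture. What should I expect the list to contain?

Lysis will erase the distinction between a cell's contents and its attachments. Bacteria on my target would be like the gathered factor or the loose cells. I expect mainly target proteins, but neighbours' shared peptides could masquerade as a response to co-culture. I can't inspect a lysate from the side, so separation must come first.

Specific capture can still bring along adhering species, probably through surface proteins. After antibody and bead binding, I'll remove any serum and use 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column, which can release them while preserving fluorescence and retention. Since it probably trims surface proteins too, I'll treat the pure culture identically and wash both in protein-free buffer.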